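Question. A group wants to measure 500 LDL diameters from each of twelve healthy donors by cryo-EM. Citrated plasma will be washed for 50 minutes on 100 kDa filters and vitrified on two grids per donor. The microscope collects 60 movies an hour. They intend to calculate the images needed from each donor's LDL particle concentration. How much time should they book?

Model answer. The calculation equates particles present with particles measurable. These differ whenever an image piles a small target and many surrounding molecules into the same pixels. Here plasma proteins overlie LDL throughout the ice, so the booking would yield too few reliable diameters. Extra hours would supply more equally obscured particles.

No booking can yet be calculated. The filter retains immunoglobulins, fibrinogen and some albumin despite washing, and even good grids offer only putative LDL alongside discernible VLDL and occasional small vesicles. Switching to a 35 nm size exclusion column would clear the protein but deplete the LDL. The group should pilot LDL isolation by density ultracentrifugation and count the measurable particles per movie. If that works, 500 divided by that count gives the movies per donor, and dividing by 60 gives the hours. Otherwise they should size LDL by NMR.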